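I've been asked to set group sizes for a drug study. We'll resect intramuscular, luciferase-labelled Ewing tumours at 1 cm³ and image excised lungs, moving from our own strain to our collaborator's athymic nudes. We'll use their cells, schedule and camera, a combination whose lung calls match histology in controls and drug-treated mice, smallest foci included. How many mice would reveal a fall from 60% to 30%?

A new host, with an endpoint that needs growth as well as spread, gives me pause. Anything too small to register gets counted as absent. Ewing metastases can stay dark in BALB/c nudes while about as many mice carry them, probably through slower growth, and then scoring and power must rest on histology. Reports are mixed, so each host needs checking against sections.

But that failure requires lesions that sections find and the camera misses. Here the check already exists for the very host, treatment and schedule we'll use, and even the smallest foci register. The luminescent fraction therefore stands for incidence.

I'll keep imaging as the endpoint. For 80% power at two-sided 5% significance, I'll request 42 evaluable mice per arm, plus our normal allowance for surgical losses.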